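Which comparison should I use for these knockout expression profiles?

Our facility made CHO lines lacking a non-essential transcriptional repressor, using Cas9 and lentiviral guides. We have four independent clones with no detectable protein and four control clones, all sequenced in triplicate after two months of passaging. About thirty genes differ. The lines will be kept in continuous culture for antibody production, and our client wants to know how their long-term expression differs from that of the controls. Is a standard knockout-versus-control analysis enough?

The standard analysis fits. Sum the raw counts from each clone's triplicates, treat the clone as the biological replicate, and compare four knockouts with four controls. Report fold changes and adjusted p-values, and plot the hits by clone to make sure that no single line drives them.

Late sampling can mislead when the aim is to discover which genes a regulator controls. In dividing edited pools, an early response may disappear within about a week, either because functional cells take over or because the knockouts adjust. Support for that is limited and varies between labs, so someone seeking targets should test it with harvests at days 3–5.

What settles your case is that the client wants the long-term state of these very lines. Any adjustment they have made is part of what you were asked to measure, and two months of passaging is a suitable time to measure it. Your protein-negative clones also avoid the dilution found in a mixed pool. Go ahead with these data, and label the results as differences between established lines.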